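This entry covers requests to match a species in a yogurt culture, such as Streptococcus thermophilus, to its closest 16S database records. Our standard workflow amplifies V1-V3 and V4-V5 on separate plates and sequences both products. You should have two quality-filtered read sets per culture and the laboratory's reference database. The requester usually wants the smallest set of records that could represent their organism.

1. Reconstruct the community jointly and from each region alone, using matching settings. Joint fitting explains read counts, so PCR bias and read errors can add candidates.
2. Pool all the target's groups within each run, because one organism can occupy several. Divide each group's frequency evenly among its members and normalize within the species to obtain p.
3. Report exp(−Σ p ln p) for every run, since a single region often leaves fewer effective candidates.
4. Adopt the lowest-scoring list provisionally and check it against both read sets, because a short list can still be wrong.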